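SNCG staining is supposed to pick out retinal ganglion neurons. I read that in human retinal organoids lacking the tumor suppressor RB1, dividing cone precursors stain too, so the neurons seem to multiply even as their share shrinks. A marker's reputation evidently covers only the cell states somebody examined.

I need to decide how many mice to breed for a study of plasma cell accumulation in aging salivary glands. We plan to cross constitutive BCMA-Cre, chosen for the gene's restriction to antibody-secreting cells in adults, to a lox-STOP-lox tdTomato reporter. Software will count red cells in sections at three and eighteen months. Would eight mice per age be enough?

I too would be trusting a label through states nobody checked, where other cells can acquire it and join the count. My equivalent of the cone precursor is the embryo, with the added problem that Cre's mark is inherited. I could end up counting gland epithelium as plasma cells, however many mice I used. Excluding one intruding lineage, as proposed for organoids, would hardly help.

The BCMA gene, Tnfrsf17, is briefly transcribed at the 4- to 8-cell stages, which is probably why this driver labels the entire mouse. Even a clean direct reporter in adults cannot expose that history.

For counting, though, a direct reporter is what I need. I'll confirm that its fluorescent gland cells are CD138+TACI+ and calculate group sizes from that pilot. Before considering another Cre, I'll inspect its gene at each stage from oocyte through early post-implantation.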